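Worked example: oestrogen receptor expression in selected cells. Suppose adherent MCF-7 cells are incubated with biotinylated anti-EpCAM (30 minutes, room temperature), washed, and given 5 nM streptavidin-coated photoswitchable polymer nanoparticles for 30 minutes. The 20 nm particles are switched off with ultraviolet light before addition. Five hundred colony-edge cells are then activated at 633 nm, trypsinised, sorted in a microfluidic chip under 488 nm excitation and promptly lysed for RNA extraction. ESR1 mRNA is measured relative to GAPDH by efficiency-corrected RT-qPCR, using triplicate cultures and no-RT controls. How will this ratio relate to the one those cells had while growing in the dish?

From the cell's side, the first hour is uneventful. It stays attached beside its neighbours, cools to room temperature and collects antibody and particles on its surface. It never sees the ultraviolet light, and 633 nm light is not absorbed by RNA. Any reactive oxygen from the particles arises mainly at the surface or in endosomes, and the 488 nm exposure is fleeting. Its RNA stays behind an intact membrane until lysis. To shift your ratio even twofold, damage would have to remove half the ESR1 message while sparing GAPDH, which is implausible here. Losing whole cells in the chip removes both together.

The cell could also change its expression during handling. Trypsin rounds it up and triggers stress signalling, which can move immediate-early transcripts within minutes. However, ESR1 mRNA turns over in hours and GAPDH more slowly still, and cooling slows both. The cell spends only roughly tens of minutes detached, too little to alter either pool much even if transcription dips.

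You should therefore get approximately the ESR1/GAPDH ratio those colony-edge cells had in the dish, with any handling shift likely to lie within ordinary RT-qPCR scatter.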